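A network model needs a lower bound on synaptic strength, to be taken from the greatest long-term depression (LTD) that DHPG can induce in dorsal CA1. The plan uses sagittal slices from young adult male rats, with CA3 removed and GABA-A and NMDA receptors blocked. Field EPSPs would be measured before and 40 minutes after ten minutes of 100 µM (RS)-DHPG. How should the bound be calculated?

Observed LTD equals the maximum multiplied by the fraction that the chosen concentration recruits. Here the half-maximal concentration is near 120 µM, so at 100 µM that fraction is about one half. The planned recordings would therefore give the model only half its proper range of weakening.

To recover the maximum, treat separate slices with 0, 10, 30, 100, 300, 1,000 or 3,000 µM. Confirm that the top two concentrations agree, and fit a variable-slope concentration–response curve. Set the bound, relative to baseline, at 1 − (fitted maximal percentage LTD / 100).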